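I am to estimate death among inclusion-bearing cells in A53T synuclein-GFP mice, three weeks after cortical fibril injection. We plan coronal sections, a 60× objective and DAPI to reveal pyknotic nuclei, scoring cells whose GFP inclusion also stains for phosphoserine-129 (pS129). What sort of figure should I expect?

My denominator depends on a stain working in sick cells. If the sickest fail to show it, they drop out before being assessed. Impaired T cells in tumours can likewise escape receptor-binding probes, probably because their receptors are too few or too weak.

I should expect an underestimate. In these mice, a few inclusions lack pS129 and often accompany pyknotic nuclei, though nobody knows why. The shortfall is something I must measure.

So I'll identify inclusions from their bright, compact or flame-shaped GFP, and only afterwards record pS129. For each mouse, I'll divide pyknotic hosts by all GFP-defined hosts. I'll also split the results using NeuN and GFAP, because inclusion-bearing neurons typically last about a week, while astrocytes persist far longer and dominate later.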